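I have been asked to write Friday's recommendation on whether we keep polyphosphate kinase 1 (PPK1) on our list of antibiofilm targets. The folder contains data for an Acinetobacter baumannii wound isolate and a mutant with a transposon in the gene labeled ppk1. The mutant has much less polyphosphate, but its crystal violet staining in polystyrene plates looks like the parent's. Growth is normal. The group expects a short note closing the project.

These numbers arise from breaking one gene and extracting a pool fed by every enzyme that makes polyphosphate. A minor contributor could control biofilm unnoticed. This species has two PPK1s: losing PPK1B depletes polyphosphate but spares biofilm, while losing PPK1A does the reverse. So I cannot close the project yet.

First I will search our genome by protein similarity, list PPK2 too, and identify which copy we disrupted. Then I need polyphosphate and biofilm measurements for each mutant, especially any with normal polyphosphate. If no single mutant loses biofilm, I will combine mutations. All cultures should be translucent variants with matched passage histories.

Each strain gets vehicle or gallein, which inhibits all three enzymes, at a dose that spares growth. I will fit biofilm = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and fall no further, while staying above the assay floor.

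Results elsewhere are mixed, so I will check the assignment by complementation in our isolate before recommending anything.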